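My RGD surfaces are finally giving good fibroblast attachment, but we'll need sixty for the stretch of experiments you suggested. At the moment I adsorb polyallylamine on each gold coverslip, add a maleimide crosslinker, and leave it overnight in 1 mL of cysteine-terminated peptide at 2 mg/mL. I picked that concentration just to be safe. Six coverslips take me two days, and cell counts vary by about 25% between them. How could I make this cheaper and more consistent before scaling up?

I'd try putting the peptide directly on bare gold. Its cysteine binds gold, so you can drop the polyallylamine and crosslinker, two likely sources of variation, and use far less peptide.

- Clean the coverslips together with UV ozone for 10 to 20 minutes, rinse with ethanol and water, and use them immediately.
- Make one fresh peptide solution at 0.1 mg/mL in degassed PBS.
- Place each coverslip gold side down on a 100 µL drop on Parafilm, overnight in a humid box.
- Rinse well with sterile PBS and block with 1% heat-denatured BSA for 30 minutes.

Sixty would then need 0.6 mg of peptide instead of 120 mg, and fit in one batch.

First compare 0.02, 0.1 and 0.5 mg/mL against your current surface in triplicate, including a BSA-only control and ideally a scrambled peptide. Seed without serum for one to two hours and score spreading as well as number, since polyallylamine itself promotes attachment. Remix the cells between coverslips, because seeding could explain much of that 25%.

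If attachment is weaker, the RGD may sit too close to the gold and need a spacer. Alternatively, keep your present chemistry with small drops at 0.1 to 0.2 mg/mL. More peptide isn't necessarily safer there, since excess thiol may bind the gold and displace the adsorbed polyallylamine. If those surfaces still vary, check by ellipsometry that they are no thinner than a control left overnight in buffer alone. For cultures lasting many days, a maleimide-bearing PEG thiol monolayer better resists serum proteins.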